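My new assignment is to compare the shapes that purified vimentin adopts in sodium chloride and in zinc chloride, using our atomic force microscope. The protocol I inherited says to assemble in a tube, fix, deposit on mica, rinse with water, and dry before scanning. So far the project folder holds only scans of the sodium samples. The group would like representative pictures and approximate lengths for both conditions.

First I must assemble the zinc sample directly on a glass slide and view it wet and unwashed under a light microscope. I will pipette 5 µL of 5 mM ZnCl₂ into 5 µL of 10 µM vimentin, lower a coverslip, and search broadly with differential interference contrast after a quarter of an hour. A second slide spiked with FITC-labelled vimentin will let me identify protein by fluorescence, and zinc in plain buffer will expose any mineral precipitate.

My reason is that zinc can produce bundles orders of magnitude larger than single filaments, and fixed negative-stain preparations largely miss them. Our mica protocol also involves transfer, adsorption and rinsing, so I could end up carefully measuring leftovers. Nobody has established that these steps cause the loss, as far as I know, and extending the worry to mica is my inference. I can check by inspecting a deposit optically before and after rinsing.

For the 10 nm NaCl filaments, I will back up the scans with electron microscopy. I will call bundle lengths approximate, since glass and mixing may affect their shape.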